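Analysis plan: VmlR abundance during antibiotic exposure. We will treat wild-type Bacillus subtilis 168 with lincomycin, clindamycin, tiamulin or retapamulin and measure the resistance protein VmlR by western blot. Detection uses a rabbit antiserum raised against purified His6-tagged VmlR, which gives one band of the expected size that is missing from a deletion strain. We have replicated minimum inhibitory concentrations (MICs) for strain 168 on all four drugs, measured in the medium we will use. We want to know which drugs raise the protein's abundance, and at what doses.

Set each drug's exposures from the MIC already measured for strain 168. Dose matters most here, because too little drug may give no induction, while too much inhibits the translation needed to make the protein.

The existing MICs apply directly. They would be in doubt if the cells made a tagged version of VmlR, since a tag can weaken resistance to one drug while sparing a close analogue. That would call for comparing parent, tagged and knockout strains on every drug. Here, the His6 tag was only on the antigen used to raise the serum. The treated cells make native protein and are the same strain whose MICs we hold, so we will proceed with an ordinary dose series.

1. For each drug, prepare twofold dilutions from half the MIC to about a thousandth of it, with an untreated control. Keep the solvent concentration constant.

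2. Split one exponentially growing culture among these conditions and record growth curves.

3. Harvest all conditions after the same exposure time and load equal amounts of total protein. Include deletion-strain lysate to identify the band, and a lysate dilution series to establish the linear range of detection.

4. Divide each band's intensity by the total protein signal in its lane. Calculate fold induction by dividing this value by that of the untreated control on the same blot.

5. Repeat with three independent cultures, and plot induction and growth rate against dose, showing each replicate.

6. Identify the induction window separately for each drug, extending the series downward if the lowest dose still induces strongly. A weak band at a dose that inhibits growth will not be taken to mean that the drug cannot induce.

We will report the results as the response of native VmlR in strain 168.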